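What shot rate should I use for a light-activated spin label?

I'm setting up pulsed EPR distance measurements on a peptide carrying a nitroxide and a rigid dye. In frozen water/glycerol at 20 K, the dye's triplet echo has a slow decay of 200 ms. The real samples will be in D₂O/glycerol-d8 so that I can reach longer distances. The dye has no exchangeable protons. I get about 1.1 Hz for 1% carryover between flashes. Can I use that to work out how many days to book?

Budget for about 0.7 Hz, and make a fresh lifetime measurement your first job on the deuterated sample. Your dye can stay chemically identical and still live longer, because the surrounding glass can provide a decay route. You have only 5 s⁻¹ in total, so losing around 1 s⁻¹ through solvent deuteration would be noticeable.

I would pencil in 260 to 280 ms, roughly a third extra. Putting 280 ms into f ≤ 1/[τ ln(1/r)] with r = 0.01 gives just under 0.8 Hz. Be aware that the basis for this allowance is thin, and it may not transfer to a dye in water/glycerol. If your dye's own decay dominates, you may see little change.

To find out, run at 0.5 Hz and scan the flash-to-echo delay to 1.4 s or beyond. Separate the initial polarization decay from the slow absorptive tail. As long as the spins thermalize much faster than the triplet disappears, that tail is your lifetime. Set the final rate from it, and check that running half as fast alters neither the tail nor the echo per flash.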